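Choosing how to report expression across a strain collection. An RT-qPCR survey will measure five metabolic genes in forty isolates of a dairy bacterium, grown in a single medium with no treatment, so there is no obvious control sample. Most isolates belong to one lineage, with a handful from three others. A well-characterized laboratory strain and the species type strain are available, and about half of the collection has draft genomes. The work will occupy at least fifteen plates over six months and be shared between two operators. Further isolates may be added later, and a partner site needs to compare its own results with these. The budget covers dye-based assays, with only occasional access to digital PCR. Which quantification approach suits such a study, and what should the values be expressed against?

Use standard curves from a shared DNA standard, and report each target as copies relative to the geometric mean of three validated reference genes. This needs no control strain, and values remain comparable across plates, sites and later additions. Dividing by the laboratory or type strain would pass its culture variation into every result, and either may be atypical, so include both as ordinary benchmarks. For example, a strain favored for easy transformation may lack a restriction-modification system common in its lineage, and the missing methylation can shift the expression of some genes. Your five may well be unaffected, but if either benchmark stands apart from its lineage, compare its promoters, regulators and restriction-modification genes with the draft genomes.

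A convenient standard is one linearized plasmid or synthetic fragment carrying all eight amplicons, which fixes their ratio. Quantify it once by digital PCR, freeze single-use aliquots with carrier, and handle it away from reaction setup. Establish curves over five or six tenfold dilutions, aiming for 90 to 110% efficiency, and repeat them with new reagent lots. For each assay on every plate, include two standard dilutions, a no-template control and an aliquot of one large cDNA pool to track run differences.

Design primers in regions conserved across the draft genomes, sequencing a representative of any missing lineage, because mismatches can masquerade as low expression. Check efficiency and melt curves on genomic DNA from all four lineages. Choose the reference genes from six to eight candidates tested across those lineages with geNorm or NormFinder.

Grow three independent cultures per isolate, harvest at the same growth phase, and run technical duplicates, checking each RNA without reverse transcriptase. That makes 1,920 sample wells, so allow 25 to 30 plates of 96 wells, or use a 384-well instrument. Spread lineages and replicates across operators and dates.

If fold changes are wanted for figures, center the log2 values on the median of a named, fixed set of isolates. That baseline will mostly represent the dominant lineage, so show lineages separately. Efficiency-corrected quantification against the cDNA pool alone is a simpler alternative for a single site, but the pool eventually runs out.

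Before the survey starts, send the partner the standard, protocol and five or six strains, so that disagreements in culturing or reverse transcription surface early.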